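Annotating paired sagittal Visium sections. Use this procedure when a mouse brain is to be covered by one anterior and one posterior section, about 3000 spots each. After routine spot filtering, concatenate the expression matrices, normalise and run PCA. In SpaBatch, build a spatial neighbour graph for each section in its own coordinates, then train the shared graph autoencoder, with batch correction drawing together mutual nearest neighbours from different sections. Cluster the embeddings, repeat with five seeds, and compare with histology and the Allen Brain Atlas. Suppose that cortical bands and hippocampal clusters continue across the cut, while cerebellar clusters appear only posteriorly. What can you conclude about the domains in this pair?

If this annotation turned out wrong despite five agreeing seeds, I would look first at the mutual nearest neighbour step. The sections cover largely different anatomy, so spots without true counterparts could be paired, and every seed would repeat that mistake.

How much false matching would matter? It would have to overcome strong expression differences and each section's spatial graph, merging unrelated regions. Cortex and hippocampus supply genuine partners on both sides, while requiring mutual matches limits the pairing of unique tissue. Cerebellum is the obvious casualty to look for, yet it stays posterior, as it should. Subtle merging of similar nuclei remains possible, but I see no sign of broad overcorrection.

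I also wonder whether spatial smoothing could manufacture the continuity. It cannot do so directly, because the graphs are built separately and no spatial edges cross the cut. Bands meeting at matching depths are therefore meaningful evidence.

Given agreement with histology and the atlas, I conclude that the clusters recover the major anatomical domains. I would give the cortical bands and hippocampal regions shared labels across the pair, and annotate cerebellum as truly posterior-specific. Fine subdivisions would need marker genes before I named them.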